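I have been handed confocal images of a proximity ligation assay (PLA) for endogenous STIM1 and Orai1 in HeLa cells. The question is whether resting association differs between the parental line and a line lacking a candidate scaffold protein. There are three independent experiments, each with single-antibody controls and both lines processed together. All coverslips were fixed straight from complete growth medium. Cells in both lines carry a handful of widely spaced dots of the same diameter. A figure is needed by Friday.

This protein pair makes me pause over the readout. Store depletion gathers STIM1 and Orai1 at ER-plasma membrane junctions, and PLA spots can then enlarge without multiplying, possibly because neighbouring products merge. Labs disagree on whether counts rise, for untested reasons. For a depletion experiment, I would compare count, area and intensity in our own positive and negative controls before choosing one.

These cells, however, came straight from growth medium. Nothing was done to drive clustering, and the dots are sparse and equally sized in both lines. Counting is appropriate, so I will proceed as usual.

I will outline cells without looking at the PLA channel, subtract background and set one threshold per experiment from the single-antibody controls, checking that it keeps the resting spots. Analyze Particles in Fiji, with a minimum size to exclude noise, will give spots per cell. I will average those for each line within each experiment and compare the lines across the three experiments. Friday's figure will show spots per cell as a relative index of resting proximity.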